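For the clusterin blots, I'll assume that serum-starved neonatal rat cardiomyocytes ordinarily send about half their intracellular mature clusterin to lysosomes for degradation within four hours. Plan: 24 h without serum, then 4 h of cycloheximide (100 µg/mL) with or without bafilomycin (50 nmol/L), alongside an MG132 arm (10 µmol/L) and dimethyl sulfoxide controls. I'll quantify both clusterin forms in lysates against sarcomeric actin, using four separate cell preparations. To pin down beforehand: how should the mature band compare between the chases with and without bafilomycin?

Cycloheximide stops ribosomal elongation, so the chase follows clusterin that has already been made. Bafilomycin blocks the proton pump that acidifies lysosomes, sparing protein delivered there. Could cycloheximide itself shut down degradation and erase the difference? It inhibits neither lysosomal proteases nor the proteasome directly, and both sets of machinery are long-lived compared with a four-hour chase. It can dampen autophagy, but mature clusterin is already inside the secretory and endosomal compartments and can reach lysosomes without autophagosomes. Its degradation should largely continue.

The mature band should therefore be clearly stronger with bafilomycin. If lysosomes are the main exit, roughly half the starting signal will remain with cycloheximide alone and most will remain with bafilomycin added, giving up to about a twofold difference after normalising to actin. Secretion and maturation of leftover precursor occur in both arms and will influence the exact ratio. The precursor band should fade similarly in both, and MG132 should protect the mature form less than bafilomycin does.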